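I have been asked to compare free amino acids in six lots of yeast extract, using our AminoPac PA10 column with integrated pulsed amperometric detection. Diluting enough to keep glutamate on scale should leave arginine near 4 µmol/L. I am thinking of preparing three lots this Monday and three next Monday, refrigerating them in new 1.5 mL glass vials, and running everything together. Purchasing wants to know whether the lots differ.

My schedule could manufacture an arginine difference. Unwashed glass adds a peak where arginine elutes, about 0.6 µmol/L fresh and 2.4 after a cold week, so identical lots could read roughly 4.6 and 6.4. I can't assume our vials match the one supplier's known to do this, but I can't assume they're clean either. Water from glass and polypropylene, injected fresh and after seven days beside a low standard, will tell me. Meanwhile, I'll put all six lots, the standards and the blanks in polypropylene, which doesn't develop that peak.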